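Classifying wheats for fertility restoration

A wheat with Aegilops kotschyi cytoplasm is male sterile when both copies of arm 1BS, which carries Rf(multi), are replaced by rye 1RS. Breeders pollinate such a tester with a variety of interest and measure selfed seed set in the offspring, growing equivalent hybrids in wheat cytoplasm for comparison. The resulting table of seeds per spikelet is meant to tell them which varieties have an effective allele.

The customary reading equates a barren F1 with a weak or missing allele, but this can discard normal restorers, even when the comparison hybrids are fertile. Fertility can return in the next generation with no change in gene dose. Therefore, cross the F1 as female to the 1RS.1BL maintainer, select 1B + 1RS.1BL progeny, and compare their bagged heads with those of a single-dose restorer. About 2 seeds per spikelet, the likeliest outcome, indicates normal function. Evidence is sparse and recovery is not guaranteed, so check continued sterility with more backcrosses and another tester.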